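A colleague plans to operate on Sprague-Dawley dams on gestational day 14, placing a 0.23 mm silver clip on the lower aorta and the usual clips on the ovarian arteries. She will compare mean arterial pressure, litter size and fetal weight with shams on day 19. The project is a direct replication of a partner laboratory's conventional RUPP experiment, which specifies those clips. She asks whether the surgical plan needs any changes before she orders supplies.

Her plan is sound, and the clip should stay as it is.

The aortic gap deserves a look in any RUPP review, because a 0.23 mm clip reduces downstream flow by about 85% in the first minutes under these conditions. That undermines an experiment that relies on an initial reduction of 35–40%, or one that treats the restriction as confined to the uterus. Such work calls for a wider, calibrated gap or for clipping only the uterine and ovarian arteries.

She is running a direct replication, however. Her question is whether the same operation gives the same outcomes, and the severe initial fall is part of that operation, whatever produces it. Widening the gap or leaving the aorta unclipped would change the model, and any disagreement between the laboratories would then be hard to interpret.

She should proceed as follows.

1. Match the partner laboratory's clip material, gaps, positions and anesthetic regimen, and assign dams to surgery or sham at random.
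2. Place the 0.23 mm aortic clip and the ovarian clips on day 14. Prepare the shams as the original protocol directs.
3. Provide the approved analgesia and check hindlimb function during recovery. Hindlimb ischemia comes with this surgery, and practical experience is that it occasionally leads to paraplegia, so humane endpoints should be agreed beforehand.
4. Measure pressure on day 19 by the original method, then count live fetuses and resorptions and weigh the fetuses. She should allow for losing more than half of each litter, and should not take fetal growth restriction for granted.
5. State the gap in the methods and describe the initial restriction as severe.

No pilot of alternative gaps is needed, because no flow reading would change which clip a replication must use. She should order the 0.23 mm clips and go ahead.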